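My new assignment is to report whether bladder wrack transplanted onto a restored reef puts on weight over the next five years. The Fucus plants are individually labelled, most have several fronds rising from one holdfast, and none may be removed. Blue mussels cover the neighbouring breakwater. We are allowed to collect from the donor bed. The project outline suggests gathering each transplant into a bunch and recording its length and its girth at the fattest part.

I need a measurement that will still work after that breakwater has seeded the reef. If young mussels knit the fronds together, the bunch will be partly shellfish, and opening it could tear the transplants. Either outcome would distort the growth record.

For Ascophyllum, the way around this is to pair length with the circumference 2–3 cm above the holdfast and tolerate a less exact prediction. I do not know how well that carries over to Fucus, whose base is built differently, so I must test it first.

At the donor bed I will take both measurements on around 200 plants of all sizes, then collect them and weigh them clean. I will fit ln(mass) = a + b ln(length × basal girth) and see whether it improves on length alone. A second person will repeat some readings at the same tape height and tension. If basal girth proves useful and repeatable, I will adopt it from the first visit, correct for bias when back-transforming, and report summed biomass with notes on fouling.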